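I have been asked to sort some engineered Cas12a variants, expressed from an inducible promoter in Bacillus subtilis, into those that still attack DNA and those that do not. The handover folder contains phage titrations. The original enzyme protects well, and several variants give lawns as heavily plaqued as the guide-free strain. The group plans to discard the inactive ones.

I cannot discard anything yet, since plaque assays can miss weak interference altogether. I will induce the variants, parent and guide-free strain before making them competent, then introduce empty, target and escape-mutant plasmids separately, using at least three independent batches. My measure is log10(empty / target transformation efficiency) minus the guide-free value. A reproducible drop confined to the target means activity. A negative needs a confidence interval including zero and excluding, provisionally, 0.5. This approach rests on limited E. coli evidence, so I will first check it with a known weakened variant.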